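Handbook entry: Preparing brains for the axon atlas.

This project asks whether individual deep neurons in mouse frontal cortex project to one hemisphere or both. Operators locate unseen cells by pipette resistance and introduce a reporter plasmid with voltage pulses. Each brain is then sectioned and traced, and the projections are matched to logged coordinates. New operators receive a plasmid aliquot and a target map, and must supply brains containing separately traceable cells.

1. Dilute plasmid to 50–300 ng/µl in potassium gluconate internal solution. Saline and artificial cerebrospinal fluid can produce normal contacts but leave no labelled axons to trace.
2. Stop when resistance exceeds baseline by 8–10%, because further advance is unnecessary.
3. Confirm spiking before electroporating, since resistance alone cannot identify neurons. Probe silent contacts with single 2–5 ms, 10–200 nA pulses, and abandon those that never respond.
4. Inspect two or three brains after 4–7 days before scaling up, because evidence for the solution choice is limited. Keep a saline protocol only if it is already validated in your preparation.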